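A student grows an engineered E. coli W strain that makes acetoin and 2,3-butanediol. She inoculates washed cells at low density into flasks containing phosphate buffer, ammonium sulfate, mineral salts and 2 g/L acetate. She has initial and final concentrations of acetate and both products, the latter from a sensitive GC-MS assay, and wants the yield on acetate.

Measured product is the sum of what each carbon source contributes, so P = Y × A + B, where Y is the true yield, A is acetate consumed and B is product from other ingredients. Dividing gives P/A = Y + B/A.

With several grams of yeast extract per liter, B can approach P, and obtaining real conversion calls for defined medium with aspartate and vitamins.

Her flasks, however, contain no organic ingredient except acetate. B is effectively zero, leaving Y = P/A. She should keep her medium, add the increases in both products and divide by the acetate consumed.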